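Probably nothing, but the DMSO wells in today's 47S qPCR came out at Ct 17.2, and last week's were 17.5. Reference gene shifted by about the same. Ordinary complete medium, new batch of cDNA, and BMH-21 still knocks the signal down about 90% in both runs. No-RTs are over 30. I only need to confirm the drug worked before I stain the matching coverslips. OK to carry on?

Yes, carry on and stain. A 0.3 cycle shift is normal for a new cDNA batch, and because the reference moved with it, your normalised 47S is essentially unchanged. Your no-RTs are about 13 or more cycles behind the DMSO wells, so DNA contamination is negligible, and the 90% drop in both runs confirms that BMH-21 worked.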